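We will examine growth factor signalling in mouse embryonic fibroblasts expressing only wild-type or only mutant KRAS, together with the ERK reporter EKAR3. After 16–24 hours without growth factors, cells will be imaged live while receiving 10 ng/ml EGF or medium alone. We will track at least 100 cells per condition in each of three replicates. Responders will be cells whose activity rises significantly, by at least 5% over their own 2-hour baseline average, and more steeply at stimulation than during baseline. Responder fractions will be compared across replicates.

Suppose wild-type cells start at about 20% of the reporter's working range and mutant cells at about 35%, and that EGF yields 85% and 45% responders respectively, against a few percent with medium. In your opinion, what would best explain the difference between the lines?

The first question is whether the scoring rule penalises cells that start higher. That would matter if mutant cells were close to saturating the reporter, or if their threshold were much harder to reach. At 35% of the working range, they still have 65% available, against 80% for wild type. On that scale, a 5% rise over baseline is about 1.75 points for mutants and 1 point for wild type. Both are tiny beside a normal response to 10 ng/ml EGF, which should span roughly tens of points. For this difference to account for a 40-point gap in responders, many mutant responses would have to be barely present anyway. The low rates with medium also show that spontaneous fluctuations contribute little.

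Biologically, mutant KRAS is already largely GTP-loaded, leaving less for receptor-driven exchange to add, while sustained ERK activity feeds back to inhibit EGFR, SOS and RAF. The best explanation is that the mutant cells really are less responsive to EGF, probably through this combination of preloaded RAS and negative feedback.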